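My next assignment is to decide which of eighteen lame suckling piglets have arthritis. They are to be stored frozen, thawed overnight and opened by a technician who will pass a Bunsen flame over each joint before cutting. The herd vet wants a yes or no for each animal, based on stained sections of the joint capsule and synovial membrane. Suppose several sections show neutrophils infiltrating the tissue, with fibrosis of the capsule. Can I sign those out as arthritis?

Thawed piglets and a quick flame make me pause, because that combination is troublesome for bacteriology. About two thirds of joint swabs taken that way grow mixed flora. Putting 70% alcohol on the skin before flaming for 2–4 seconds roughly halves the share, and nearly a third still come back mixed. Even normal-looking joints often yield bacteria. If I were being asked to diagnose arthritis from plates, I would object.

But my evidence is in the tissue. Neutrophils need a living animal to recruit them into the synovial membrane, and fibrosis takes days or longer to develop. Bacteria arriving in the freezer, during thawing or on a blade cannot produce either change. However the skin is prepared, those lesions were present before death. So the ordinary histological workup will do.

First, I will have each joint identified by piglet and limb, with a note of any swelling, excess fluid or exudate. Lame piglets often have several affected joints, so I want the other limbs examined too.

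Second, I will have the synovial membrane and adjoining capsule fixed in 10% neutral buffered formalin, embedded, sectioned and stained with haematoxylin and eosin.

Third, I will allow for freezing damage as I read. Ice leaves clefts and blurs cellular detail, so I will work from the best-preserved areas and will not count torn or detached lining as disease.

Fourth, I will record the infiltrates and fibrosis for each joint, and mark a piglet as affected when at least one joint shows clear inflammation.

Finally, I will word the report as a diagnosis of the lesion, since the vet is not asking me to name an organism. The technician can go ahead as planned, and I will sign out the joints with neutrophil infiltrates and capsular fibrosis as arthritis.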